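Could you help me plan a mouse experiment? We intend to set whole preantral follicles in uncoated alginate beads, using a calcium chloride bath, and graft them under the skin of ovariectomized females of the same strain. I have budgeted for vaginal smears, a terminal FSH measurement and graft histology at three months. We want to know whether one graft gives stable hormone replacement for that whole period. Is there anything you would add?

The usual approach is to accept low FSH and healthy histology as proof of stable output, but both can persist while estradiol declines. In some rat omental implants of granulosa and theca cells, made with calcium-gelled alginate and coated with poly-L-ornithine, estradiol falls from about day 40–60 through day 90. Progesterone holds, gonadotropins stay suppressed and most cells remain alive. Gelling those capsules with strontium prevents the fall.

Labs get different results, and uncoated calcium beads injected under the skin in hyaluronic acid can sustain estradiol for twelve weeks. Your grafts could go either way, so I would proceed as follows.

1. Keep your present gel for the first cohort. Add ovariectomized mice with empty beads and mice with intact ovaries.
2. Measure estradiol and progesterone weekly through day 90. This is the most important addition. Use an assay validated for low mouse concentrations, and rotate subgroups if blood volume is limiting.
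3. Record the smear stage at each bleed. Whole follicles may give fluctuating output, so judge trends across several weeks against the controls.
4. Examine retrieved beads for mineral as well as follicle survival.
5. If estradiol alone keeps dropping, suspect the gel first, even if you see no deposits. Compare calcium-gelled and strontium-gelled beads that are otherwise identical. You will have to establish the strontium chloride concentration and gelling time, and watch animal health, since the swap's safety has not been established.
6. If progesterone drifts too, or estradiol drops with both ions, investigate follicle and cell loss, oxygen supply and luteinization.

If estradiol merely fluctuates around a stable level, keep your calcium bath for the three-month study. Change to strontium if you find a decline and the matched beads prevent it.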